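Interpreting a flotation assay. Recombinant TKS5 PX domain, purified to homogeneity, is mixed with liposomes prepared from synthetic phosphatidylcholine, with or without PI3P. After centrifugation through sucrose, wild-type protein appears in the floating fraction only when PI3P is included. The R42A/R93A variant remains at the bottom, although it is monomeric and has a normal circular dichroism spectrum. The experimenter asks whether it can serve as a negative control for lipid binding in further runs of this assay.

A hasty rejection of this mutant, based on its behaviour in cells, would discard a sound control. On endosomes, the two substitutions do have distinct consequences. R42A abolishes detectable phosphoinositide binding while leaving MT1-MMP association and recruitment mostly intact. R93A leaves most lipid binding but abolishes association and recruitment. Wherever a partner could hold the domain on a membrane, single mutants must therefore be tested against that partner before lipids are credited.

These tubes, however, contain one purified protein and synthetic lipids. There is no partner association to lose, and the requirement for PI3P shows directly what carries the wild type upwards. The ordinary interpretation holds: the variant fails to float because its lipid binding is defective.

Proceed with equal protein and lipid concentrations across tubes. For each protein, divide the amount in the floating fraction by the total recovered, then subtract the corresponding value for liposomes lacking PI3P. Repeat with independent preparations, and use the double mutant as the negative control. Neither single substitutions nor co-immunoprecipitations are needed for this purpose.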